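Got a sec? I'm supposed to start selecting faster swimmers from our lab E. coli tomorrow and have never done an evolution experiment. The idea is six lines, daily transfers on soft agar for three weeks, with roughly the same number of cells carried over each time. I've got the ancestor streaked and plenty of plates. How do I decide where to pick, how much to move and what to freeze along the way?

Pick from the outermost edge, move a fixed small volume, and freeze the ancestor plus every line at least twice a week. Tonight, start six overnight cultures from separate colonies, and freeze some of each tomorrow as that line's founder.

Use 25 ml plates of tryptone broth with 0.3% agar, poured the day before, and stab 2 µl into the centre. Incubate lid up at 30°C in a closed box. A good swimmer can cover a plate overnight, so check tomorrow's at six to eight hours and choose an interval that leaves the front well short of the wall. Poorly motile stocks may need a day or more at first. If yours is fast, run plates during the day and refrigerate the picked samples overnight, treating all lines alike.

At each transfer, take 5 µl of agar from each of four points just inside the outer ring, using a cut tip. Vortex these together in 200 µl of broth and inoculate the next plate with 2 µl. If a flare runs ahead, include it, and keep that rule for every line. Fixed volumes keep numbers close enough, and roughly ten thousand cells or more is a comfortable target. Check by plating dilutions on the first transfer and then weekly, adjusting the volume if needed, since agar makes OD readings unreliable.

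For stocks, grow the leftover suspension in broth for a few hours, add glycerol to 15% and store duplicates at minus 80°C. Freeze the mixed population to keep its diversity. Keep the previous plate in the fridge as a backup, change tips between lines, and run an uninoculated plate to catch contamination.

Photograph each plate before picking, and shorten the interval as the lines speed up. At the end, revive founders and evolved lines together and compare expansion rates in triplicate on one batch of plates. Check growth rates and swimming under the microscope too, because faster spreading can also come from better growth or chemotaxis.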